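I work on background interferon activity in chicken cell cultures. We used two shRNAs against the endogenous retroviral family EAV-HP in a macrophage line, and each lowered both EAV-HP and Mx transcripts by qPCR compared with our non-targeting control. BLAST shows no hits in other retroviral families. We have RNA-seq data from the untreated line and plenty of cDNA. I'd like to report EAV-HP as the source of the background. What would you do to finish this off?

Measure about five other retroviral families in that cDNA, choosing them by expression and including distant ones. Losing EAV-HP RNA could reduce the interferon or NF-κB activity that sustains their promoters. BLAST would miss this, and both shRNAs would cause it. The idea rests on sparse human-cell evidence, so your cells must settle whether other families fall.

Use primers that exclude EAV-HP, and obtain 2^(−ΔΔCt) relative to reference genes and your control. If others decrease, link lower Mx to the whole affected group. If confidence intervals exclude meaningful losses, report specificity among those families.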